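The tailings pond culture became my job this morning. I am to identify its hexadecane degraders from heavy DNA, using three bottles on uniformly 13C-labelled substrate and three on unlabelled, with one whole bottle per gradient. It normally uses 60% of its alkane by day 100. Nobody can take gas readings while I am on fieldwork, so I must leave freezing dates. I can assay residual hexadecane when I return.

Day 100 could be much too early for the labelled bottles. Fully labelled hexadecane can be consumed many weeks late, small as ordinary isotope effects are, leaving me little heavy DNA. I will have controls frozen on days 90, 100 and 115, and labelled bottles on days 105, 140 and 170. That spacing is a judgement from sparse evidence, so day 105 covers there being no lag. Before extracting DNA, I will measure the remaining alkane and pair bottles by the fraction consumed, regardless of age.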